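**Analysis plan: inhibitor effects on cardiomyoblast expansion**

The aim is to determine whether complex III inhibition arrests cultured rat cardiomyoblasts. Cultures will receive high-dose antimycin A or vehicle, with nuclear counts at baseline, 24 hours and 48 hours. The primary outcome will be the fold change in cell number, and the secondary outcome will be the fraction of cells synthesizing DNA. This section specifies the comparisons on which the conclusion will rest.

The customary analysis would pool repeats from one drug stock and test them against vehicle. However small its P value, that test would not implicate complex III. In H9c2 cardiomyoblasts, 50 µM antimycin A causes arrest or leaves growth largely intact according to the lot, and repeats from one stock contain no information about this variation.

Every run will therefore include at least three lots from different suppliers, applied simultaneously in the same serum batch. DMSO will be the reference and 10 µM rotenone the arrest control. For each lot, we will divide the final count by the baseline count and estimate the difference from vehicle, with a confidence interval across independent runs. BrdU fractions will be compared in the same way.

No lot will be discarded for disagreeing, since a lone arresting lot might be the most complete inhibitor. Disagreement will be pursued first with oxygen-consumption titrations and myxothiazol, and uniform arrest with a second serum batch and inhibitor. The primary table will contain one row per lot, with no pooled antimycin A estimate.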